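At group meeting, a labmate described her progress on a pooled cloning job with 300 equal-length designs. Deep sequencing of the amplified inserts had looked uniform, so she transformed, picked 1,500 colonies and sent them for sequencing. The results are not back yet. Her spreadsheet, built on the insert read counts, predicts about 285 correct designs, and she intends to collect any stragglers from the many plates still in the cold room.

Those spare plates should first be used to redo the forecast. Uniform inserts can yield very unequal numbers of colonies, so 285 is what she might get if cloning preserved the balance. A result nearer 150 is also plausible. How often losses are that severe is poorly known, and only her own transformants can settle her case.

She should wash the colonies off a representative set of plates, taking far more than her total planned pick and leaving the rest intact. Sequencing those plasmids with minimal amplification gives each design's share, p. Her returning clones will give u, the proportion that are pure and readable, and q, the proportion of those without errors. Summing 1 − (1 − u·p·q)^N over the designs predicts the number recovered after N total picks, with unseen designs contributing nothing.

If that sum is still climbing beyond 1,500, another batch may pay. If it is flat, the stragglers are scarce or absent in the cold room too, and she should reclone or order them as a small separate pool.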